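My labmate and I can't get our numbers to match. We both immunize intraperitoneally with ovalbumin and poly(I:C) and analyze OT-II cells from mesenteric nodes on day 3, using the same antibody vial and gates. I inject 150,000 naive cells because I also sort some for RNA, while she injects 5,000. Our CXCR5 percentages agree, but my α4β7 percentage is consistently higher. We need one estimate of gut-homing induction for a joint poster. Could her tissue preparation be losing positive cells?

This pattern arises when a large OT-II transfer boosts the early α4β7+ fraction while leaving CXCR5 frequency apparently untouched. Competition among precursors would predict a drop, so cell number is easily overlooked. Her preparation may be fine.

Have one person process mice given 5,000 or 150,000 cells side by side, taking nodes three and five days after immunization. Estimate your dose's percentage minus hers, with confidence intervals. An early gap that disappears on day 5 points to transfer size. In that case, put her value on the poster and show yours separately as dose-dependent.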